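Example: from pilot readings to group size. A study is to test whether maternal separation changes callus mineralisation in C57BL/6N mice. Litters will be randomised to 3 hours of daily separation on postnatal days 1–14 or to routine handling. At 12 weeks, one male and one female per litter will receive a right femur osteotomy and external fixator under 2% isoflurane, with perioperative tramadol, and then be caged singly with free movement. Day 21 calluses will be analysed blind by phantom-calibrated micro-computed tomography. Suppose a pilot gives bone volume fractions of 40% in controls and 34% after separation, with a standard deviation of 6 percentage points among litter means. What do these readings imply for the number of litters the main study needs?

Your pilot difference is 6 percentage points against a standard deviation of 6, a standardised effect of 1.0. Because you randomise litters and that standard deviation is already among litter means, it needs no further adjustment for clustering. The male and female together supply one observation.

Before using that figure, I would ask whether the methods suit these animals. Mouse external fixation relies on a femur large and strong enough to hold the pins, and micro-computed tomography relies on callus mineralised enough to separate from soft tissue. Twelve-week-old C57BL/6 mice and day 21 calluses meet both needs. Separation might leave the mice slightly smaller, but it would take marked stunting to compromise pin fixation, which is unlikely. With one calibrated threshold for both groups, less mineralised callus will read as a lower bone volume fraction, which is relevant to your question.

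Separated mice might also move differently and so load the leg differently. The fixator limits movement at the gap, so a modest activity change is unlikely to explain the whole difference. More importantly, any such change would follow from the randomised treatment, making it one route by which separation affects healing. It would matter for a claim of direct action on bone cells, but it neither biases the total effect nor changes the sample size.

For a two-sided comparison at the 5% level, these readings imply 17 litters per group for 80% power, or 34 litters and 68 operated mice in total. For 90% power, you need about 23 per group. I would enrol about 20 per group for the 80% target, allowing for litters lacking one sex and for surgical losses. This powers the study for a 6-point effect averaged across the sexes. If a 5-point difference would also matter, you would need about 24 analysable litters per group.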